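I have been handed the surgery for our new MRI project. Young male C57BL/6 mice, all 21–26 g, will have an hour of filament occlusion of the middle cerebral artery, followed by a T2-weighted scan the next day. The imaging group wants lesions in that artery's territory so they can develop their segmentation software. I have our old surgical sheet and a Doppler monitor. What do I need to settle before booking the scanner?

The scanner will show whatever I injure, so I must start with blood supply. Our sheet says to clamp the common carotid. But around half of these mice have no basilar connection to the posterior cerebral artery, leaving it reliant on the carotid. Clamping could add hippocampal and thalamic infarcts and make those lesions about twice as large.

I will therefore enter through the external carotid stump and leave both the common and internal carotids flowing throughout. That leaves collateral supply through the pterygopalatine artery, so I need a releasable tie there until I withdraw the filament. I will order 0.23 mm filaments coated for only 1.5 mm, because longer coatings can cover the posterior artery's origin even with the carotid open.

I want a Doppler fall exceeding 80%, although that tells me nothing about the posterior territory. My slices must cover the hippocampus and thalamus. If either is infarcted, I will recheck the coating and carotid patency.

Support for this is limited, and other labs' experience varies. I will scan a few pilot animals before committing.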